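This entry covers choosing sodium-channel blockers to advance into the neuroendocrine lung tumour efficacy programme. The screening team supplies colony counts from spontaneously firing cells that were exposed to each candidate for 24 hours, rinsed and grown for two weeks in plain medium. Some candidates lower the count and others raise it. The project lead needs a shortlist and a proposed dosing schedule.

1. Do not rank candidates on these counts. Cells released from silencing can overshoot and grow more, so an effective, reversible blocker may come last while a merely toxic one comes first.
2. Retest each candidate with drug present until counting, beside vehicle and washout arms. Confirm that firing stays suppressed, because only maintained inhibition tests whether growth needs it.
3. Score colonies and include a non-excitable line. Short viability assays can miss the benefit, and the extra line exposes unrelated toxicity.
4. Measure phospho-CREB before, during and at several times after exposure, ideally with calcium imaging. Evidence for rebound is indirect and comes from tetrodotoxin, so each compound needs checking.
5. Shortlist compounds that selectively reduce colonies under continuous block. A rise after washout does not contradict that benefit.
6. Propose tolerable schedules that sustain inhibition, shortening gaps wherever withdrawal causes overshoot. Otherwise, breaks in dosing might stimulate the tumour.
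7. Pilot each schedule in tumour-bearing animals to estimate the effect. Injecting pretreated cells is no substitute, since they can rebound in the host.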